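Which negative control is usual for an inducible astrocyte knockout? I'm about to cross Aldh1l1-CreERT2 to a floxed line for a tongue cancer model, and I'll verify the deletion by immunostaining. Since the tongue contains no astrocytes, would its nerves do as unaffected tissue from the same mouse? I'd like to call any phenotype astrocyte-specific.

Use Cre-negative floxed littermates, dosed with tamoxifen exactly like your knockouts. Despite its reputation as an astrocyte driver, Aldh1l1-CreERT2 can reduce the target protein in tongue nerves, probably because it also recombines in Schwann cells. That decrease is known for Cav2 with Cyagen line C001288, so check your own protein and line by comparing nerve staining between genotypes, outlining bundles with a separate marker. The driver is still fine for deleting in astrocytes. Just work on the basis that the nerves are affected, and describe your phenotype as arising from Aldh1l1-expressing cells.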